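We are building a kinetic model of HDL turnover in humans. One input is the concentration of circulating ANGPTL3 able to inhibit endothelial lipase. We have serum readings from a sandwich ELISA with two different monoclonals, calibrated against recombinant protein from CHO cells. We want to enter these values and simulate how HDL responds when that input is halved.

Start from what generates signal. Two different antibodies detect both trimers and monomers, so reading ≈ trimer + monomer. Inhibition requires trimers. Your standard is mostly trimer, but serum ANGPTL3 appears, on limited evidence, to be mostly inactive full-length monomer. Your input is therefore probably more than twofold too high.

A monomer carries each epitope once, so using one monoclonal for both capture and detection removes its term. Model that measurement instead. First assay size-fractionated serum: the early trimer peak should rise with a wild-type spike and barely change with a trimerisation-defective mutant.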